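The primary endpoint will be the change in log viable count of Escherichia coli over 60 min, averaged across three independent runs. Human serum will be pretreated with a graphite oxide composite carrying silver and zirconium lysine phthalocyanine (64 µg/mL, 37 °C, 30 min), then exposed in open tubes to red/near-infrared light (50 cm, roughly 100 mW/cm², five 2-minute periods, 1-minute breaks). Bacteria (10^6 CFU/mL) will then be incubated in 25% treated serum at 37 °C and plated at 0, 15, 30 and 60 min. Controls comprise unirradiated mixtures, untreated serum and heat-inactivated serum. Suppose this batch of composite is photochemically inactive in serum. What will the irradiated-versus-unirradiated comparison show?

Graphite oxide absorbs red and near-infrared light, so even a photochemically inactive batch can warm the serum. Because the bacteria are added afterwards and incubated at 37 °C, warming could affect their survival only through a lasting change in the mixture, chiefly loss of complement activity.

Ten minutes at 100 mW/cm² delivers about 60 J/cm². For serum roughly 1 cm deep, complete absorption with no heat loss would give a rise of about 14 °C. This dilute suspension will absorb only part of the light, and the open tubes lose heat throughout exposure and during the breaks, so a rise of a few degrees is a reasonable rough estimate. Substantial complement inactivation needs sustained temperatures around 50 °C or above, with 56 °C for 30 min being the usual treatment. Lamp heating should therefore leave the comparison unaffected.

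With an inactive batch, irradiated and unirradiated mixtures should show essentially the same change in log viable count at 60 min, within the variation between runs, and overlapping counts at 15 and 30 min. Both may still kill bacteria, because remaining complement and any dark toxicity from silver are present in each. Comparing the unirradiated mixture with untreated serum will show the composite's net dark effect, while untreated versus heat-inactivated serum will show complement-dependent killing. Matching irradiated and unirradiated curves will be read as no light-dependent effect on serum bactericidal activity.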